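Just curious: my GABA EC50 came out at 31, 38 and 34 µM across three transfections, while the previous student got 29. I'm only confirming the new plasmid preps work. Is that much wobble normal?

Yes, that's normal. Your three values average about 34 µM and span only about 1.2-fold, which is tight for separate transfections. Differences of up to twofold between people are common, so 29 µM agrees well. If the current amplitudes are also in the usual range, I'd call the preps good and start using them.

If your mix includes γ2, EC50 alone won't confirm that particular prep, because α and β form functional receptors without it. On your next recording day, apply 1 µM diazepam with an EC10 to EC20 concentration of GABA to a couple of cells, and expect roughly a doubling of the current or more.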